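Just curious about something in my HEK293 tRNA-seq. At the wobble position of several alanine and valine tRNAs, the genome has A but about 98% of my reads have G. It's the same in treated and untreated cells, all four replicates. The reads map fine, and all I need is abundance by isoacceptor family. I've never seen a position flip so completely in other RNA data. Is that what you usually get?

Yes, that's normal. You're seeing inosine at position 34, made from A by ADAT2/ADAT3. Reverse transcriptase reads inosine as G, and editing is nearly complete in mature Ala-AGC and Val-AAC tRNAs, so 98% is what you'd expect. You'll probably see the same in the A34 tRNAs for Arg, Ile, Leu, Pro, Ser and Thr.

Since your reads map well, go ahead and count by isoacceptor family, using the reference gene's anticodon as the label.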